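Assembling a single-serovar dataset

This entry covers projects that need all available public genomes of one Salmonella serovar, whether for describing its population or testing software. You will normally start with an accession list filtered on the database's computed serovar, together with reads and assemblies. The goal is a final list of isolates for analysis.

1. **Repeat SeqSero2 locally on everything.** Even the same program may contradict the database, perhaps for one genome in twenty. That figure is poorly established, so find yours.
2. **Run bettercallsal on reads and SISTR on assemblies.** Record SISTR's three calls separately so that disagreements stay visible.
3. **Divide matches by isolates compared for each source pair.** Stored calls can generate most of another tool's apparent errors.
4. **Tally conflicts by serovar and antigen.** A dominant direction suggests an admitted relative. Separate incomplete formulas and probable mixtures, which can mimic real conflicts.
5. **Build a fliC, fljB or rfb tree with references and undisputed isolates.** This examines the contested antigen directly.
6. **Cluster cgMLST profiles, then gene content.** Do not substitute the cgMLST serovar label, which can give an antigenically different neighbour your target's name.
7. **Relabel or exclude when local calls, tree and clusters concur.** Divergence alone is insufficient because serovars can be polyphyletic.
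8. **Analyse with and without unresolved groups.** Seek antiserum confirmation, and report concordance, since the tools are not independent of database labels.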